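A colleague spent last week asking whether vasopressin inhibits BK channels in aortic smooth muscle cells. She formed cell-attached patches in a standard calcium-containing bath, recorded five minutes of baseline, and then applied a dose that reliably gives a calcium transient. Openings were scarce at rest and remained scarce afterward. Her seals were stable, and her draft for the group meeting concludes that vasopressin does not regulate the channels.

She should first hold calcium high with 1 µM ionomycin in a bath containing 1.8 mM calcium, then add vasopressin on top once activity plateaus. Her present design offers little activity to suppress and lets the calcium transient offset inhibition. Ionomycin addresses both problems while sparing calcium-dependent signaling that chelation might disable. She should measure the fractional fall in activity from that plateau, compare it with vehicle controls, and check by imaging that vasopressin adds no calcium rise. A greater fall would demonstrate inhibition, although its physiological size would remain unknown.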